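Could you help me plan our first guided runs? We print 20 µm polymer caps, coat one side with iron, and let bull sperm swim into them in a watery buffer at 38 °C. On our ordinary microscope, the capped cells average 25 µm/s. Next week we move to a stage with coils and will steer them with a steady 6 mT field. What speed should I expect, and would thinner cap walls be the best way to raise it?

Plan provisionally for 25 × 1.6 = 40 µm/s. A static field of 5–10 mT can make these swimmers about 1.6–1.7 times faster without quickening their beat, probably because restraining the head's side-to-side rotation, or yaw, changes the flagellar waveform. Thinner walls address only drag, and how the head is held can matter just as much.

The factor rests on little evidence and the waveform explanation is an inference, so calibrate as follows.

1. Film every cap design both at 6 mT and with the coils off. This pairing matters most. Take three seconds at about 500 frames per second.
2. Smooth the positions over about 0.1 seconds and calculate average path speed, v. For travel times, use progress along the steering direction, because guided tracks can be helical.
3. Obtain beat frequency, f, from the curvature of the tail. If the tail is hard to see, subtract a moving average from the cap's orientation angle and locate the spectral peak. That also gives you the yaw amplitude.
4. Examine f and distance per beat, v/f, separately. Expect capping to roughly halve v/f relative to free cells, and the field to recover much of that loss while f holds steady.
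5. Follow one swimmer while switching the field on and off. Its speed should rise and fall reversibly. Check that empty caps do not drift, which would suggest magnetic pulling.

To gain more speed, try a flattened cavity that locks the head in place, since this tends to give a higher beat frequency than a roomy one. Going up to 10 mT will probably add little. Avoid ranking designs with a simulation that prescribes the beat, as it will miss most of the field's benefit. Finally, measure again if you change the species, cap or field strength, or move to viscous fluid or narrow channels.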